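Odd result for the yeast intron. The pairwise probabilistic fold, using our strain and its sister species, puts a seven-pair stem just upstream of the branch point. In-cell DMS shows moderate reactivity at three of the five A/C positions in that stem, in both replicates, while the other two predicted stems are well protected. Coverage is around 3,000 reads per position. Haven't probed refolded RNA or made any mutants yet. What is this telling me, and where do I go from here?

Most likely the stem forms in only a fraction of the molecules in cells. Your reads may pool free pre-mRNA, spliceosome-bound RNA and lariats, and the region just upstream of the branch point is held single-stranded when U2 snRNP binds. Alternatively, the predicted stem is wrong, particularly if the sister species contributes no compensatory changes. With that coverage, agreeing replicates and two protected stems, noise is unlikely.

Check where the three reactive bases sit. At helix ends or beside GU pairs, they may just reflect fraying of a real stem. Central positions argue for opening or a different fold. Refold with the DMS data as restraints to look for a competitor, and check the stem across the other Saccharomyces species. If your two introns are nearly identical, a pairwise grammar may have read conservation itself as evidence of pairing. Suspect this if the stem appears when you fold your intron against a copy of itself, but not alone or with a more diverged homolog.

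Then probe refolded RNA, including a denatured control. Protection in vitro would suggest that the cell opens the stem, which you can follow up with pre-mRNA-specific primers to exclude lariats. Similar reactivity in vitro points to a weak or absent stem.

The deciding experiment is to disrupt two or three central pairs from each side separately, then combine the mutations to restore pairing, leaving the branch point sequence intact. If the untouched strand becomes more reactive and the double mutant reverses that, the stem exists. If nothing changes, drop it from the model. Measure splicing by RT-qPCR in the same strains, ideally in a upf1 deletion so decay doesn't hide unspliced RNA.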